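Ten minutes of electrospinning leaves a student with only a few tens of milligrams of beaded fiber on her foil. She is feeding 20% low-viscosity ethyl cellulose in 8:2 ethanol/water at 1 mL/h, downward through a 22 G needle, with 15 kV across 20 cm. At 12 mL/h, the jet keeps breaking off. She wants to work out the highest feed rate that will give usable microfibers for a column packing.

Collected mass is the polymer delivered times the fraction caught. With feed rate Q, time t, polymer mass per solution volume c, and yield Y,

m = YQct, so Y = m/(Qct).

Output therefore grows with Q, provided the tip stays open and the jet solidifies.

Liquid spends roughly V/Q in an exposed cone of volume V. Raising Q a hundredfold sharply shortens that time, probably preventing drying and clogging. Solidification, meanwhile, need not await complete evaporation, since losing ethanol leaves a water-rich liquid that may precipitate ethyl cellulose.

Thus failure at 12 mL/h does not establish a ceiling. This tentative argument cannot locate the recovery, but in practice expect it at 100–150 mL/h, where the cone retreats into the needle and gives porous, bead-free fibers, more uniform than at 1 mL/h, in weaker mats.

She should verify this in a fume hood with a grounded collector, running 1, 10, 30, 60, 100, and 150 mL/h for ten minutes each. Vacuum-dried masses give Y. Her answer is the largest Q that repeatedly gives steady jetting and separate, unbeaded fibers under electron microscopy.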